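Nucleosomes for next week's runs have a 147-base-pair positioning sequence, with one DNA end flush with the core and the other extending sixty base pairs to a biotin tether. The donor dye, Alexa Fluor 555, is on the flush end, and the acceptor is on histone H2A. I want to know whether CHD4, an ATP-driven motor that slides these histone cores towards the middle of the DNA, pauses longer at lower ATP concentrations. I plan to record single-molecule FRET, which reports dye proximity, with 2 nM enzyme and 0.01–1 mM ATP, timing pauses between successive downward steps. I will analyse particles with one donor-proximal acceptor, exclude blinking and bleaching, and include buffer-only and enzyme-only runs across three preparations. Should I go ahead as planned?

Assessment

Which way will the donor move? The core starts at one end, with sixty spare base pairs on the other side, so centring pushes DNA out at the flush end. That carries the donor away from the proximal H2A acceptor, and FRET should fall. Emerging DNA also twists, and a distal acceptor could give a more confusing response, but selecting particles with one proximal acceptor deals with that.

Will the signal last long enough to show a pause? Ten base pairs add about 3.4 nanometres of DNA, and dye pairs of this kind typically reach half transfer at five to six nanometres. Starting from high FRET, the early steps should therefore be visible. Later movement will pass out of range, but timing a pause only needs a drop on either side. The surface should hardly interfere, since most of the long linker is still outside the core then.

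Could something else pass for a step? Acceptor blinking and bleaching are excluded. Spontaneous unwrapping of the end would appear with buffer alone, while distortion or donor brightening caused by CHD4 binding would appear with enzyme alone. Successive drops requiring ATP can reasonably be read as remodelling.

Next I wonder which pauses might escape measurement. Bleaching preferentially removes long ones, and the camera misses very short ones. Both tend to compress a difference between concentrations, so neither is likely to invent longer pauses at low ATP. Would a real difference survive? If half-maximal speed came at, say, 0.1 mM, the ATP-dependent wait would be eleven times its minimum at 0.01 mM and 1.1 times at 1 mM. That tenfold contrast leaves plenty of room. Waiting for another enzyme could add time, but the enzyme stays at 2 nM throughout, and three preparations will show whether the trend repeats.

I am fairly confident that this design can tell whether CHD4 pauses longer at lower ATP. Go ahead with next week's runs as planned.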